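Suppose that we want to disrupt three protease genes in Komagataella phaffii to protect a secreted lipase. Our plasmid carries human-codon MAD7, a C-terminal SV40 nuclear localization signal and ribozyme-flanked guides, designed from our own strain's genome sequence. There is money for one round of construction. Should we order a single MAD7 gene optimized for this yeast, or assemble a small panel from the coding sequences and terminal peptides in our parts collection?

Mismatched guides are the usual worry, but these were designed from the very strain to be edited. More troubling is that the enzyme is made in one compartment and needed in another, with only an address label to vouch for the journey.

Transport depends on the cargo and the cell as well as the label, so a properly addressed protein can stop short. In isolated leaf cells kept dark, a protein bound for the chloroplast's internal membranes can remain in the surrounding fluid, probably because insertion needs a light-driven proton gradient.

Here the destination is the nucleus. If too little MAD7 arrives, the protease genes will survive, and we may blame sound guides or weak translation. Recoding alone leaves that possibility unexamined.

Choose the panel. In this yeast, the SV40 signal that serves Cas9 often gives MAD7 only a few percent disruption. The signal from the host's Set7 protein can raise that more than tenfold, although the evidence is narrow, and it is unknown whether Set7 improves import or avoids a toxic nuclear excess. Host codon optimization can instead abolish editing, even with Set7, so signal and coding sequence must be tested together.

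Pair each of several human-codon genes with one C-terminal copy of either signal. Give all the constructs the same GUT1 guide, record transformant yields, and score 40–70 random colonies each for poor growth on glycerol. Then validate the best combination at the protease genes.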